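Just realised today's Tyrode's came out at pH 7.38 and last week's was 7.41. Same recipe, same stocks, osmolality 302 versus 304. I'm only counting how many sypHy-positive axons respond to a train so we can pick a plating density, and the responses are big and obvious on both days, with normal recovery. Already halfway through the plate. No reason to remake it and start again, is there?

No, there's no reason to remake it. A difference of 0.03 pH units is about what you'd expect from day-to-day meter calibration or a couple of degrees in solution temperature, and 302 versus 304 is within the repeatability of a typical osmometer. The pH shift would change the brightness of exposed sypHy by only a few percent at most, which won't turn a big, obvious response into a missed one.

Finish the plate with the same batch, keeping the train and your criterion for a responder the same, and compare the counts with last week's as planned. If two densities come out about equal, pick the one where individual axons are easier to separate.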